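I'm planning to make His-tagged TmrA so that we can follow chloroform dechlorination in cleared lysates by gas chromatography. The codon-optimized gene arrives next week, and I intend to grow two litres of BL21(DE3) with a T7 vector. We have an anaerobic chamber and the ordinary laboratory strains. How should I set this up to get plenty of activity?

Change the host. BL21(DE3) can give little TmrA activity, and with identical trc-based expression you can expect about fivefold more product from DH5α lysate.

Clone the gene into pTrcHisA and transform DH5α with it and the B12 uptake plasmid pRSFDuet-BtuCEDFB. That helper is nominally T7-driven and DH5α lacks T7 polymerase, yet it roughly doubles TmrA's cobalt content and activity.

Grow in Terrific Broth with ampicillin and kanamycin, adding 1 µM hydroxocobalamin at OD600 0.4–0.6. At 0.8–1.0, chill, seal and purge with nitrogen for an hour. Add cysteine, ammonium ferric citrate and 1 mM IPTG, shake for 12 hours at 15 °C, and harvest anoxically.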